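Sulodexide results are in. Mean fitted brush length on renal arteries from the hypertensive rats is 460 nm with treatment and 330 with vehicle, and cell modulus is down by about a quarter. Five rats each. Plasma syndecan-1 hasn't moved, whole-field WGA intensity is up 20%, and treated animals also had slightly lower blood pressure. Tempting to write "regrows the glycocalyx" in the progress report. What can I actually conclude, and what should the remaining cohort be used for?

You have evidence consistent with a better preserved or restored glycocalyx, provided the differences hold with the rat as the unit. "Regrows" needs evidence that the coat was lost before treatment and then came back.

The coat may also cover more area without being longer. Excised arteries are often patchy, and bare sites tend to fit as a short brush on a stiff cell, so having fewer could explain both AFM changes. Plot log length against log modulus for your existing curves. If there are two clusters, report each rat's covered fraction (the long, soft cluster) and compare length and modulus within it, checking the modulus plateau there.

Until then, I'd write: "Sulodexide treatment was associated with a roughly 40% higher mean fitted brush length and 20% higher WGA signal (five rats per group), consistent with greater glycocalyx coverage or thickness, alongside lower apparent modulus and slightly lower blood pressure." Add confidence intervals.

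Whole-field WGA includes staining beyond the luminal coat, while unchanged syndecan-1 says little either way because it reflects body-wide shedding and clearance.

I'd use the remaining cohort, blinded, in this order:

- Measure coverage and covered-site length in paired segments from both groups after heparinase III or buffer. More enzyme-removable coat in treated rats supports a glycocalyx effect, whereas a persisting gap suggests cell mechanics or other coat components.
- Measure luminal WGA or heparan sulfate by confocal in adjacent segments, against an endothelial marker, scoring covered area too.
- If dosing hasn't started, take a baseline group to separate regrowth from protection.
- If numbers allow, match the pressure drop with hydralazine. Otherwise, leave pressure open as a possible mechanism.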